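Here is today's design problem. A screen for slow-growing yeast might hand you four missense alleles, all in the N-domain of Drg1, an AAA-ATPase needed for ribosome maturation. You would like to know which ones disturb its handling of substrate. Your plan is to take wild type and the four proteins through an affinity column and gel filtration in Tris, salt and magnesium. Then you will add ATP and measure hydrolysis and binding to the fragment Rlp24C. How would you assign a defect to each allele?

Look at that column buffer. There is no nucleotide in it, and anyone who works on these enzymes will spot that, because nucleotide governs their shape and assembly. With Drg1, including ADP during purification changes which mutants look defective. A variant that ignores Rlp24C after your purification can bind it and be stimulated by it after purification with ADP. Another can show ordinary basal activity your way and elevated activity the other way.

You will object that the assay is full of ATP. It is, but five minutes in 1 mM ATP leaves the binding difference in place. Why is unsettled. Perhaps ADP stays bound, perhaps delicate variants misfold without it, or perhaps some carries over and acts in the assay. The same design serves in all three cases.

First, make each protein twice, once without nucleotide and once with 1 mM ADP in every buffer from lysis onward. Do that for all four mutants. Some defects show up either way, so finding one mutant unchanged tells you nothing about the next.

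Second, measure hydrolysis by each preparation alone and with Rlp24C, using at least two biological replicates, each in triplicate.

Third, follow binding and dissociation by surface plasmon resonance, with 1 mM ATP in the preincubation and the running buffer. You need this because an unstimulated mutant might never take hold of its substrate, or might take hold and fail to let go.

Fourth, judge each mutant against wild type made the same way. ADP purification lowers the wild-type binding signal too, so borrowing the other control distorts your answer.

Where the two preparations disagree, this experiment won't say which resembles the protein in a cell, and you report both. Your design, then, is ten purifications per biological replicate and a table giving each allele two entries, one headed "purified without nucleotide" and one headed "purified with ADP."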